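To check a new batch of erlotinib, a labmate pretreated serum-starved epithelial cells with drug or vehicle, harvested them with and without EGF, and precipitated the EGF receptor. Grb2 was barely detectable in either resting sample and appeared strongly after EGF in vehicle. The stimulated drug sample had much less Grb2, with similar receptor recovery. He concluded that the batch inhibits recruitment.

Most people would compare Grb2 per precipitated receptor between the stimulated samples, and that is right here. The comparison can mislead when a stimulus breaks up an existing complex. EGF rapidly does this to calmodulin and overexpressed KSR1, so CGS9343B, by blocking release, leaves more recoverable complex without changing resting binding. His vehicle lanes show that EGF builds the receptor–Grb2 complex, so there is no release to protect against. The weaker band means reduced recruitment. He should quantify independent repeats as usual and keep his conclusion.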